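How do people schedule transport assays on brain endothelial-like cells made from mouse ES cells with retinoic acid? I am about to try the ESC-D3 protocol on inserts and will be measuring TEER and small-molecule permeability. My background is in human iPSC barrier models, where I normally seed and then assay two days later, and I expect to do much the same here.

Wait for TEER to plateau, which takes about a week with that protocol. It is still less than halfway there on day 3 and reaches roughly 400 Ω·cm² around day 7, so your usual timing would catch an incomplete barrier and make healthy cells look useless. Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin for about double the resistance you would get on laminin-511. Keep 10 µM retinoic acid on the inserts and feed daily. Days 5–10 are usable, but aim for day 7 or 8 and take inserts reading at least 300 Ω·cm².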